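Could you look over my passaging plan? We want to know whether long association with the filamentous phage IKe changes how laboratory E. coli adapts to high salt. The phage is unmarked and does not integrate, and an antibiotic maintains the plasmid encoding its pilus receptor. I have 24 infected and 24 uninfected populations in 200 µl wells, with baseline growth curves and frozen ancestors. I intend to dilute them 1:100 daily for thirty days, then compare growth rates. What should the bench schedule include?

Add about 1% uninfected ancestral cells at every transfer. With dilution alone, most of your infected lines could end up without phage. In the related phage M13, genome copy number and output fall as infection becomes established, and phage-free daughters arise. Loss can occur even when infection improves growth, and your antibiotic selects only for the receptor plasmid. Fresh hosts probably sustain production through new infections.

1. Before each transfer, start an overnight culture of the uninfected, plasmid-bearing ancestor in the same medium. Always use frozen stock so that it does not evolve.
2. Dilute that culture 1:100.
3. Combine 196 µl of medium, 2 µl of the previous whole culture and 2 µl of diluted ancestor.
4. Check the added fraction, f = A/(A + E), where A and E are ancestral and transferred cell numbers, each calculated as volume times density. Adjust the dilution if salt adaptation makes the overnight densities differ.
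5. Supplement the uninfected controls identically, because the addition introduces gene flow.
6. Every five passages and at the end, filter a sample from every population. Spot 2 µl on a 0.7% agar overlay seeded with susceptible ancestor. Include the controls to catch cross-contamination.
7. Follow negative spots with PCR for phage genes, since defective or integrated genomes can persist.
8. Test evolved phage on the ancestor, which it may harm even if its own hosts thrive.

Do not substitute growth curves for the spots, because fast growth can outlast the phage. A positive spot establishes production, though not the fraction of cells infected.

The 1% figure comes from M13 and is not a known optimum. Pilot several fractions with IKe in your salty medium, including zero, and choose the lowest that retains phage. Large additions would keep replacing the hosts you want to evolve.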